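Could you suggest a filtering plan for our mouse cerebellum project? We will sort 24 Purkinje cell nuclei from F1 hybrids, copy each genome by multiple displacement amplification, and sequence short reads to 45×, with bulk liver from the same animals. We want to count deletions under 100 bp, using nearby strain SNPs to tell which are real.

Test the linkage rule first. In amplified human neurons, rejecting candidates for any reference-looking read on the deletion haplotype loses about 30% of phaseable germline deletions. Permitting one such read roughly halves that loss but admits more false calls. Mice may differ, so take phaseable heterozygous deletions from the liver and measure their recovery in a few nuclei under both rules, always forbidding deletion reads on the other haplotype. If strict linkage misses few, keep it. If permitting one read recovers substantially more, adopt that, and require enough supporting reads to hold each cell's estimated false discovery rate below 10%.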